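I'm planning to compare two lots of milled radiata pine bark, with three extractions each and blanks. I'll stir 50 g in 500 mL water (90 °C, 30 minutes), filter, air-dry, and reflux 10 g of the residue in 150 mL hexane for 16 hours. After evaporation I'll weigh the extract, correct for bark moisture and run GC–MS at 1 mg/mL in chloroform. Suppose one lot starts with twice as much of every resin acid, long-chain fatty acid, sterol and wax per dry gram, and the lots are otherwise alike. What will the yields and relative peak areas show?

The two measurements answer different questions. Weighing shows how much hexane-soluble material the bark contains, whereas GC–MS at a fixed 1 mg/mL shows what a milligram of that material is made of.

The hot-water step could distort both if it removed or altered the lipids. However, resin acids, long-chain fatty acids, sterols and waxes are poorly soluble in water, and the mildly acidic bark liquor keeps the acids largely un-ionised. Thirty minutes at 90 °C should hydrolyse very little wax or steryl ester. Some softened resin may escape as droplets, and some abietane acids may isomerise or oxidise during heating and drying, but similar fractional losses in both lots preserve the ratio. Erasing the difference would require recovery from the richer lot to be half that from the poorer, which is implausible for otherwise matching bark. Removing tannins and sugars does raise the yield per gram of residue above that per gram of original bark, but almost equally in both.

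Saturation of the hexane could also compress the difference. At a rough yield of a few percent, though, there would be only a few hundred milligrams in 150 mL of boiling solvent, so capacity is unlikely to be limiting.

The richer lot should therefore give about twice the blank- and moisture-corrected yield, provided these classes make up most of the extract. Its relative peak areas should be essentially the same as those of the poorer lot. Absolute areas should also be similar, because making both extracts up to 1 mg/mL removes the twofold difference. That difference reappears for individual compounds when their amounts per milligram of extract are multiplied by the extract yield per dry gram.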